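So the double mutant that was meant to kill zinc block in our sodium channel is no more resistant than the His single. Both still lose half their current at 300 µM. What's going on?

My best bet is that the His mutation has already knocked out that site, and the block at 300 µM comes from somewhere else. Removing a second ligand would then change nothing. Zinc at these concentrations can block sodium channels weakly at the outer pore carboxylates, and can also shift activation to more positive voltages, which looks like block at a fixed test pulse.

Check the gating explanation first, because it is quickest. Record full current-voltage curves for both mutants with and without 300 µM zinc, holding near -120 mV and including washout to exclude rundown. If activation shifts right and inhibition shrinks with strong depolarisation, compare maximal conductance instead. If conductance still falls, look at instantaneous tail currents. Block that strengthens at negative voltages points to the pore.

The other main possibility is that the second residue isn't a ligand, or that its replacement still binds zinc. Test that mutation alone. A wild-type IC50 suggests it contributes little, whereas a shift on its own that disappears in the His background fits both residues belonging to one site. If you used a potentially coordinating replacement, try alanine, and if that is silent, test the next candidate near the histidine. A modest shift with lysine or cysteine wouldn't outweigh a silent alanine, since both can act indirectly. Some sites do tolerate losing a ligand, so check against a zinc-bound structure if one exists.

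If the comparison rests on one concentration, run wild type, both singles and the double from about 1 µM to 3 mM in phosphate-free solution, watching for precipitation at the top. Should the His single and double still overlap well to the right of wild type, report loss of the high-affinity site with residual low-affinity inhibition. I would only chase the remainder if you need a fully insensitive channel, since mutating pore carboxylates often costs conductance or selectivity.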